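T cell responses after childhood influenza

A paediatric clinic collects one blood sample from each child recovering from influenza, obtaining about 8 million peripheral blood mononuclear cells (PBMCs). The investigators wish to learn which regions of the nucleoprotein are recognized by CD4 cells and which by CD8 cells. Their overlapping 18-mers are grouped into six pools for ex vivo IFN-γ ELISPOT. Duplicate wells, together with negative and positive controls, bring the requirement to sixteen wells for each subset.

Most investigators would divide the sample and remove a different subset from each portion. At 500,000 starting PBMCs per well, this supplies just eight wells per assay, since half the useful T cells leave with the beads.

The loss is avoidable because CD8 cells respond to peptide while attached to beads. Even without added antigen-presenting cells, they produce approximately as many spots as CD4-depleted PBMCs. The entire sample should therefore be separated once with anti-CD8 Dynabeads. The washed, bound cells form the CD8 assay, and the unbound cells form the CD4 assay. Each fraction, taken up in 1.6 ml, fills sixteen 100 µl wells for a 24-hour incubation.

CD8 wells require 3.3 µg/ml of each 18-mer, because their responses fade at lower concentrations. CD4 wells receive 0.33 µg/ml. Either the higher dose or selection on anti-CD4 beads may reduce CD4 counts about threefold.

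These estimates are provisional, and equivalence is unproven for faint CD8 responses. Before screening, use known responders to titrate both fractions and to compare bound CD8 cells with CD4-depleted PBMCs at equal starting numbers.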